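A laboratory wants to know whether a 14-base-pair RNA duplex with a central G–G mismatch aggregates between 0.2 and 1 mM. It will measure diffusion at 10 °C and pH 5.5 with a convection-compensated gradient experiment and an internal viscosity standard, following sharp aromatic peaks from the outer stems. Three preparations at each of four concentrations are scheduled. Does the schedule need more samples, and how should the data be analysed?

Model answer. Convection is the customary concern, but the pulse sequence compensates for it. The method also draws on peak intensities from a molecule that may switch conformation, and switching can weaken peaks by broadening them. At a G–G mismatch, alternation between syn–anti and anti–syn can thus make both bases appear anti.

That error arises when a broadened intensity is converted into a distance. Diffusion comes instead from each peak's fractional decay as the gradient increases at fixed delays, so any constant loss cancels. The chosen peaks are also sharp and remote from the mismatch. The guanines may well be flipping, but that cannot make a single duplex diffuse like an aggregate.

The twelve samples can stand. Fit each decay, normalise to the viscosity standard, and look for a fall in diffusion with concentration that exceeds the scatter among preparations.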